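When you compare Kv7 mutants by depleting PIP2, you usually expect a channel that needs more PIP2 to lose current faster. Yet a mutant can need more PIP2 and lose current more slowly than wild type.

This holds for Kv7.2 A337T and A337G, in calmodulin-binding Helix A, expressed 1:1:2 with wild-type Kv7.2 and Kv7.3 in CHO cells at room temperature. With a voltage-sensitive phosphatase (VSP), their currents decay roughly three to five times more slowly and take about twice as long to recover. They also tend to lose a smaller fraction of current on M1 receptor activation, although this varies widely.

Despite this resistance, basal current is only about 40% of wild type, with no reduction in total or surface Kv7.2 protein. Co-expressing the PIP2-synthesizing enzyme PIP5K raises mutant current about fourfold and wild-type current about 1.5-fold, closing the gap. Rescue and slow decay also occur in mixtures with wild-type Kv7.2 without Kv7.3, but either mutant expressed alone is only partly rescued. Whether the pattern extends to other residues, other subtypes, neurons or body temperature isn't established.

A possible reason, which isn't established, is that less PIP2 occupies the sites needed for opening, while its movement to and from them, or the accompanying conformational change, is slowed. Whatever the cause, start by measuring PIP2 requirement and kinetics separately.

1. Record absolute current density at +40 mV for mutant and wild type, each with and without PIP5K. Wild-type Kv7.2 or Kv7.2/Kv7.3 current should rise if PIP5K is working. A mutant that starts low and catches up has a greater functional PIP2 requirement, but this does not rank binding affinity.
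2. Activate VSP at +100 mV for 10 seconds, then follow recovery at −20 mV for 30 seconds. Wild-type current should fall within seconds and recover along an S-shaped curve. Report decay and recovery as separate properties.
3. Check whether rescue and depletion point the same way. If you need an apparent affinity ranking, test it by applying PIP2 analogues to excised patches, which also avoids any change in channel number during prolonged PIP5K expression.

If a depletion-resistant mutant has normal basal current and gains little from PIP5K, the usual reading of tighter binding still fits. If its current is low and poorly rescued, check trafficking and conduction, since even a pore mutant mixed with wild type can be partly rescued. If it starts low and catches up, report a greater PIP2 requirement with a slowed response to depletion, and leave its affinity unranked.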